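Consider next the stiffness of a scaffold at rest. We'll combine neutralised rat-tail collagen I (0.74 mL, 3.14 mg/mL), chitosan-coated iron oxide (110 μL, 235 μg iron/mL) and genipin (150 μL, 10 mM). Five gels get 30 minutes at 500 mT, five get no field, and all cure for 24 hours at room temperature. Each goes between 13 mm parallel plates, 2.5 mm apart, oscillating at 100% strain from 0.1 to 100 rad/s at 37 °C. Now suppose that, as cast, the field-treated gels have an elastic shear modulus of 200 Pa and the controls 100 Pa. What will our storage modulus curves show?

Stiffness at rest is measured only while deformation leaves the network unchanged. This mixture contains about 2.3 mg/mL collagen and 1.5 mM genipin, and such fibrillar gels typically respond linearly up to a few percent strain. They then stiffen, and usually yield or detach at some tens of percent. At 100% strain, the plate rim travels 2.5 mm each way, the full thickness of the gel. Genipin strengthens the network but is unlikely to make it tolerate that repeatedly. Tearing or slip should begin in the first cycles, disrupting any field-induced structure, and every later frequency inherits the damage.

Inertia is a smaller concern, although with a wide gap and a weakened gel it may distort readings near 100 rad/s.

The curves will therefore not show faithful plateaus at 200 and 100 Pa. After possible brief stiffening, both will most likely give much lower apparent storage moduli, drifting or erratic, with a larger viscous share. The twofold difference may shrink, vanish or reverse, and any surviving gap would reflect damage and grip as much as resting stiffness. An amplitude sweep on spare gels of both types should locate the linear range, followed by frequency sweeps on fresh, hydrated gels at roughly 0.5–1% strain between roughened plates.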